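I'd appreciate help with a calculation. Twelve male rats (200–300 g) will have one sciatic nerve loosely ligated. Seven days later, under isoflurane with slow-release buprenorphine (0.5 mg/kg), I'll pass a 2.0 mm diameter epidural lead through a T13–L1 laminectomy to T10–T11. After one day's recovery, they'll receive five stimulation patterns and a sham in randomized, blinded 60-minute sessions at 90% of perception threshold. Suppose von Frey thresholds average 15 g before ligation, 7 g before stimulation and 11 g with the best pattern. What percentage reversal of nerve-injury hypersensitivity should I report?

The 2.0 mm lead is the detail that stops me. A rat's lower thoracic canal is only roughly 3 mm across and mostly filled by cord, leaving a fraction of a millimetre of epidural space. Advancing that lead to T10–T11 would very probably compress or bruise the cord, causing hindlimb weakness and altered sensation.

Your arithmetic gives (11 − 7)/(15 − 7) × 100 = 50%, but I wouldn't report that as reversal of nerve-injury hypersensitivity. Von Frey testing needs intact withdrawal, and both the 7 g and 11 g values would come from animals with probable cord damage. A randomized sham could show that stimulation did something, but not which injury it acted on.

Switch to a rat-sized lead, roughly 0.5 mm or a thin paddle, and confirm normal motor function and comparable thresholds before and after implantation. Allow several days' recovery, which also lets the slow-release buprenorphine, active for roughly two to three days, wear off. Then apply the formula to each rat and compare with sham.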